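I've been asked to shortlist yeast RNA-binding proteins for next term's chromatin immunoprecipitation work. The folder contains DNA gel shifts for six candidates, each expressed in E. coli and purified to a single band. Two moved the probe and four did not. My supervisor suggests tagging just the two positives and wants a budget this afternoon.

I can't drop those four yet. Bacterial RNA can cling through even SDS-gel purification and make a DNA binder look inactive. I'll reassay each candidate with and without RNase A/T1 pretreatment, adding DNA-plus-RNase lanes and probe-free lanes of both portions to catch false shifts. Before believing any negative, I'll verify solubility and confirm RNA removal by gel and A260/280. Wherever digestion leaves RNA or causes precipitation, I'll try anion exchange or on-column urea washing and refolding. The budget stays provisional, and binding in cells remains for the chromatin work to test.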